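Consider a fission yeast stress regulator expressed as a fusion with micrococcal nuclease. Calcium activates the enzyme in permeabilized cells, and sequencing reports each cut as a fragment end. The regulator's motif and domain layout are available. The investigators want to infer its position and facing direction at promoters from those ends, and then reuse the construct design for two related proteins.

A cut requires contact. Let d be the distance from the protein's last rigid anchor to cleavable DNA, t the reach of any flexible tail, and L the reach of linker plus enzyme. Roughly, cleavage requires t + L ≥ d.

When d is large, reducing L can eliminate the signal. When t dominates, reducing L hardly changes the pattern. An 8-residue linker therefore risks failure without promising precision, and a shared design should carry about 33 mainly hydrophilic residues, counting an intervening 3×FLAG.

Direction appears when one flank is easier to reach than the other. That depends on where the tether starts, so tag the terminus held nearest DNA. Even an oriented protein can reach both flanks.

Time enters because tethered enzyme cuts its own site quickly, while incidental cuts keep accumulating. Hence call sites at about 30 seconds, read orientation from strand-aligned strong motifs, and verify late, poor-motif peaks by another assay.

This geometry is plausible but unproven, and the length is a budding yeast default. Retest it by comparing cleavage at known targets and random regions.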